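Liposome selection is meant to pick out working enzymes by letting each supply a nucleotide for copying its own gene inside a membrane bubble. Yet inactive genes next door amplify too, probably because the nucleotide escapes. What I take from this reading is that evidence generated in one compartment can pile up in another.

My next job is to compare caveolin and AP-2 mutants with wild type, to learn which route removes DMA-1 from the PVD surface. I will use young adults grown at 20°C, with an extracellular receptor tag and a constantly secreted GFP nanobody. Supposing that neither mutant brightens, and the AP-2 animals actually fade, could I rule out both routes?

I too am trusting a mobile signal to stay in its compartment. My nanobody binds at the surface but can accumulate in endosomes, much as nucleotide apparently reaches idle liposomes. Only the logic matches, since my label is carried in by the very process I am studying. Stopping that process would remove light, and I could dismiss the route that matters.

So fading would make AP-2 my leading candidate. This green records a history of surface exposure, and probably comes mostly from internalized receptor that acid and degradation have not yet darkened. Before interpreting it, I will sum punctate and diffuse signal in wild type and check puncta against RAB-7. I will then score intensity and puncta per micron in each genotype. If both drop while receptor expression and nanobody secretion hold, I will suspect reduced uptake.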